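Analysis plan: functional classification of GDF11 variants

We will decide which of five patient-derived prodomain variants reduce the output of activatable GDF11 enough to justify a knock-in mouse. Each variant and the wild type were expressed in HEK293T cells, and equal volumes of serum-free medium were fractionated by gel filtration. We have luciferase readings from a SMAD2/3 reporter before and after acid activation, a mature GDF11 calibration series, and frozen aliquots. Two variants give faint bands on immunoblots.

Variants will be classified by GASP1-sensitive activity relative to wild type. Total activity is unsuitable because acid may also activate host proteins that drive the reporter. Their contribution would matter most for the poorly expressed variants, making a severe defect look mild despite silent untreated controls and orderly titrations.

We will reassay each activated preparation at several non-saturating dilutions, with and without 100 nM GASP1, which selectively inhibits GDF11 and GDF8. A comparable dose of mature GDF11 must be fully inhibited. After converting each reading to GDF11 equivalents, we will calculate:

Specific activity = (equivalents without GASP1 − equivalents with GASP1) × dilution factor.

Empty-vector medium, matched for volume, concentration and fractions, will be acidified alongside buffer alone. Its activity should approximate the GASP1-resistant remainder. Dilutions must agree, and standard added to activated mock must be recovered. Evidence on this background is limited, so every preparation will be checked, and any dominated by it will be repurified.

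Before selecting a variant, we will confirm activity without acid using reporter cells transfected with the protease TLL2, including mock, GASP1 and no-TLL2 controls.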